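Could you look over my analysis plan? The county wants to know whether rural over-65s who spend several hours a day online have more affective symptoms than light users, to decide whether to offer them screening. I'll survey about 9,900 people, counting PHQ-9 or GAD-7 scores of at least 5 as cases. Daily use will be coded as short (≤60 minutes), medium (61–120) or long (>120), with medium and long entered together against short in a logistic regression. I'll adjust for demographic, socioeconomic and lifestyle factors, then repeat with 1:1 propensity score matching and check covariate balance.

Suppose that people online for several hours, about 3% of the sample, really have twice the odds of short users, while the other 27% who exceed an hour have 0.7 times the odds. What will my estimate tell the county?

Let's follow the people the county cares about through to the final number. From 9,900 respondents, we get about 6,930 short users, 2,670 moderate users and 300 who spend several hours online. The questionnaires turn their symptoms into cases, and a threshold of 5 includes mild symptoms, which fits the question. If we assume for illustration that 25% of short users are cases, your odds ratios give about 19% of moderate users and 40% of heavy users. So far, the signal is intact.

Next we code their time. Our 300 enter the long category alongside anyone just over two hours, so we may already be diluting them. Then we combine long with medium, and they are outnumbered nine to one. Their roughly 120 cases join about 505 others, giving 625 among 2,970 people, or 21%. Against 25%, that is an odds ratio of about 0.8. For the pooled result even to reach 1, heavy users would need a prevalence near 80%, so the masking is decisive.

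Can we recover them downstream? Adjustment deals with confounding, but cannot separate people given the same exposure code. Matching uses that same code and leaves unmatched people behind. We could get excellent balance and a similar estimate, which would only make the wrong message more persuasive.

Your estimate will therefore be roughly 0.8, with an interval of about 0.7 to 0.9, suggesting that longer use goes with fewer symptoms. The county could then decline to screen the very group with doubled odds. We should record actual hours, define a separate heavy category matching the county's question, and compare it directly with short users, using a spline to show the shape. About 300 heavy users should give an odds ratio near 2, with a rough interval of 1.6 to 2.5. We should report their absolute prevalence too, since that determines the screening yield.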